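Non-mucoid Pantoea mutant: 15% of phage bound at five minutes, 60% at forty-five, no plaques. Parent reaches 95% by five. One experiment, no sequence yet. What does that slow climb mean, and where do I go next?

The climb most likely means that your mutant still binds phage, but inefficiently. Both points fit a first-order rate of about 0.02 to 0.03 per minute, against at least 0.6 for the parent, so adsorption is down roughly twentyfold or more. My bet is that the phage uses capsule or exopolysaccharide for fast attachment, and the mutant either makes a little or offers a weaker secondary site. Disappearance from the supernatant needn't mean infection, so the lack of plaques is no contradiction.

With one experiment, though, the loss could also be phage decay, nonspecific sticking or a few percent of parental cells. Restreak the mutant twice and look for mucoid colonies on agar with 1–2% glucose or sucrose, which makes them much easier to spot. Then repeat with three independent cultures at about 10⁸ CFU/ml and an MOI of 0.01, sampling at 0, 2, 5, 15, 30 and 45 minutes. Include the parent, medium alone and an unrelated non-host, and use only the parent's pre-burst points. Check viable counts, because mucoidy skews optical density.

If the climb disappears after purification, it was a mixed culture. If medium alone matches it, the phage is decaying or sticking to the tube, so try 0.01% gelatin and 10 mM magnesium. If only the non-host matches it, treat it as background binding. If it is specific to the mutant, dilute the final sample 100-fold, wait ten minutes and titre the supernatant. Recovery of phage means reversible attachment, while no recovery suggests irreversible binding.

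Send the purified mutant and parent for sequencing together. Look first at the exopolysaccharide cluster, the Rcs and quorum-sensing regulators, and genes such as galU and galE that can also affect LPS. Complementation that restores mucoidy, fast adsorption and plaques is the decisive test. If the sequence is unclear, check whether the parent's purified polysaccharide blocks adsorption. Look at your older parent plates too, since expanding halos around plaques suggest a depolymerase and support a polysaccharide receptor.

Even a disrupted capsule gene can leave some large polysaccharide behind. This varies by strain and may not hold in Pantoea, so check before claiming a secondary site. Compare extracts from equal cell numbers of the parent and at least two different non-mucoid mutants by SDS-PAGE with alcian blue, alongside their adsorption curves. A climb only where large polymer remains points to residual polysaccharide, while binding without it favours another receptor.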